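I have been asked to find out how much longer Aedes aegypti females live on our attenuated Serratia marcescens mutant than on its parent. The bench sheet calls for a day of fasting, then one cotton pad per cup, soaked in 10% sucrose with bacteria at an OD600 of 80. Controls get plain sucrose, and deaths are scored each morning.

With that pad as their only drink, I would be measuring water restriction along with infection. The controls cannot correct this, since their sucrose doubles as clean water. Nor will it necessarily cancel between strains: water might add a few days with the parent but well over a week with the mutant. I will give every cup a separate sterile water feeder throughout, and keep matched cups without water for both strains and the control. Those sizes rest on thin evidence, so I will calculate each group's median survival with water minus its median without.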